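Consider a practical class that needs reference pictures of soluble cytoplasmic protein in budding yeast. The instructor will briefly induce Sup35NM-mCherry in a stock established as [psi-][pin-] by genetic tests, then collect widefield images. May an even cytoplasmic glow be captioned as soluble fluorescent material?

Overexpressed Sup35NM-mCherry usually gives an even glow whether or not a cell carries [PSI+]. It therefore cannot establish that an unknown strain lacks the prion, a task that requires a reporter such as Sup35NM-GFP and a known positive showing foci.

Here the status comes from independent tests. A [psi-][pin-] stock has no Sup35 prion aggregates to overlook, and the GFP fusion would be diffuse in it too. The ordinary interpretation holds, and the instructor should take the pictures and caption the signal as soluble.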